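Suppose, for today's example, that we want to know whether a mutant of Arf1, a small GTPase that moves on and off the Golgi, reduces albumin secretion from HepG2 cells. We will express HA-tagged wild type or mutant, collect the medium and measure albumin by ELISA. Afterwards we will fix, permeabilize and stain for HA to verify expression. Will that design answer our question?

You may remember that processing can make a poorly targeted cycling protein look normal, or strip away its true localization. That matters whenever location is your conclusion, and because laboratories get differing results, you would then check the organelle's fraction of the signal in live cells.

But look at the job our stain is doing. It tells us only that the construct is expressed. Our answer comes from albumin already collected, which no distortion of the staining pattern can alter. So we fix as usual and draw our conclusion from the ELISA.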